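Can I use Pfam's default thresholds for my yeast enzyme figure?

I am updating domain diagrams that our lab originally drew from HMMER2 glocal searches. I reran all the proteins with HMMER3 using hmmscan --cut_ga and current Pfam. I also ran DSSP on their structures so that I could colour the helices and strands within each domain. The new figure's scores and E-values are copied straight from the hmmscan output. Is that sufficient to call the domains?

Your scores come straight from hmmscan, with DSSP supplying only the colours. That means the usual gathering thresholds apply, and you can keep your calls.

Extra calibration becomes necessary when people use secondary structure to recalculate scores from fold-critical positions alone. Reported false matches then tend to look stronger under HMMER3 local than under HMMER2 glocal, and each program needs a cutoff determined from known negatives. You have not removed any positions from a score, and none of the old HMMER2 numbers enter your figure. Pfam's curators set their thresholds for exactly the kind of bit score you have.

Go ahead and draw the domains that passed --cut_ga, taking their envelope coordinates from the domain table. Resolve overlapping matches from the same clan in the normal way, by keeping the most significant. If you print an E-value beside each domain, use its independent E-value. In the legend, state the HMMER version and Pfam release, and explain that the colouring shows DSSP assignments.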